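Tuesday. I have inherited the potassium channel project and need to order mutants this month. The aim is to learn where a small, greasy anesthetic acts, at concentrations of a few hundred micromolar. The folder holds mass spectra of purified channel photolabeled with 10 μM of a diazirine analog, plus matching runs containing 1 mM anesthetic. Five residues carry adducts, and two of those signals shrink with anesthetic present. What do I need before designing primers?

A true pocket can stay labeled through a hundredfold excess of weak competitor if the probe binds tighter or shares the space. So my two protected residues gain priority, but the other three remain open questions. I'll run 3, 10, 30 and 100 μM probe, plot labeled area over labeled plus unlabeled area, and look for early plateaus. Unprotected sites that saturate get mutants if structures or recordings back them. I'll dock both compounds, allowing 5–11 Å between adduct and pocket. Nobody knows how often competition misses sites, so I'll test my ranking against any known one.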